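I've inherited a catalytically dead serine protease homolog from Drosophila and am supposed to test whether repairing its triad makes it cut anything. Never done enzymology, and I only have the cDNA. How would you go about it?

Start by comparing its sequence and AlphaFold model with active relatives. Check the activation site, oxyanion hole and specificity pocket too, since triad repair alone often fails when these have decayed.

Then express the original, the repaired version, and a repaired version with alanine replacing the catalytic serine, all secreted from S2 cells with C-terminal His tags. Trypsin-like proteases need cleavage to activate, so engineer an enterokinase site that releases the correct mature N-terminus, and confirm cutting on a gel.

Test about 1 µM protein on fluorescent casein and a few peptide-AMC substrates matching the predicted pocket, at pH 8 and 25 °C for several hours. Include trypsin and enterokinase-only controls, and trust only activity above the alanine version. If everything is negative, try a fluorophosphonate probe, which detects a reactive serine without needing the right substrate.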